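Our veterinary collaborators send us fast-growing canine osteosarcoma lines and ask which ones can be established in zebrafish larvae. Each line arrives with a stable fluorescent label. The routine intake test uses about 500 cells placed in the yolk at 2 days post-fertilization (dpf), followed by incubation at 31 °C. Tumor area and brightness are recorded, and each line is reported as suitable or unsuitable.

Test every line at two sites, with daily imaging, before issuing a verdict.

1. **Inject yolk and perivitelline groups at one temperature.** Yolk grafts may grow, idle, or regress, so yolk alone could disqualify a useful line.
2. **Measure burden each day.** Sum area × mean fluorescence over all deposits to obtain B, and confirm that it scales with injected cell number. Record larval age too.
3. **Inspect the whole curve.** An endpoint can conceal growth. Mouse B16 melanoma in yolk at 31 °C can reach about 1.7-fold by day 3 (2.5-fold for tumor-repopulating cells), then collapse at 5 to 6 dpf. Findings vary by laboratory, so check whether these canine cells peak at all.
4. **Separate gain from loss.** If they peak, fix that day and report B(peak)/B(0) and B(final)/B(peak). Otherwise, give B(final)/B(0).
5. **Test declines with tolerated dexamethasone versus vehicle.** It prevents the B16 collapse, which implicates host immunity only tentatively. If loss continues, check drug activity, fish health, and label retention before blaming the line.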